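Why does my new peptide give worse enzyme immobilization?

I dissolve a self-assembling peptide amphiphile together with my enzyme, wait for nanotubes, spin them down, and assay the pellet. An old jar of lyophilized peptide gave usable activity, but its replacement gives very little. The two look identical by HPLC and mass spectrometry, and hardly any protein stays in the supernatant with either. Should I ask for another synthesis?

Before reordering, try changing when the enzyme goes in. Loose peptide molecules can inhibit an enzyme that binds harmlessly to the finished tubes. Powder sometimes forms tubes in storage, so your old jar may simply release less monomer. Neither HPLC nor routine mass spectrometry would reveal that.

This behavior is known for RubisCO with a few related peptides, so check yours. Assay enzyme alone, with freshly dissolved peptide, and with isolated tubes at the same peptide concentration. Look at both powders by electron microscopy too.

If only the fresh solution inhibits, do the following.

1. Briefly sonicate 10–20 mM peptide in enzyme-compatible buffer, and give it three days at room temperature without enzyme.
2. Spin at about 400,000 g for an hour at 4 °C. Throw away the supernatant, which holds the remaining monomer, and resuspend in clean buffer.
3. Now add enzyme, leave it for 16–20 hours at 4 °C, then pellet and resuspend.

An oppositely charged enzyme can stick to the surface, so it need not be present while tubes grow. Judge success by total pellet activity divided by that of identically incubated free enzyme.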